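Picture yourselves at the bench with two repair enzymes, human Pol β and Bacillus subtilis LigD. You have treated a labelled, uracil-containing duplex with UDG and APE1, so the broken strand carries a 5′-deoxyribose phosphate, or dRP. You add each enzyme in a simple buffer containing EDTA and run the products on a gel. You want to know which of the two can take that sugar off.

Pol β will, and LigD will look dead. But think about what you handed it. There is a nucleotide missing beside that sugar, and this LigD shows release only once it has been replaced. The lyase chemistry needs no metal, true. The synthesis that comes first needs both metal and nucleotide, and you withheld them. Pol β cannot warn you, because it needs no filling.

You have two remedies. You can drop the excess EDTA and supply about 0.6 mM manganese chloride with 10 µM of the templated dNTP or NTP. Or you can do the filling yourself. Cover every base of a template with two adjacent strands, give the downstream one an extra, unpaired, 5′-phosphorylated deoxyuridine, and let UDG turn that into a dangling dRP. Now release works even without metal.

Either way, stabilise with borohydride and count phosphorylated, adenylated and sealed strands as product.

We know this requirement only from endpoint gels on one enzyme, so when you meet a new protein, offer it both gapped and filled DNA.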